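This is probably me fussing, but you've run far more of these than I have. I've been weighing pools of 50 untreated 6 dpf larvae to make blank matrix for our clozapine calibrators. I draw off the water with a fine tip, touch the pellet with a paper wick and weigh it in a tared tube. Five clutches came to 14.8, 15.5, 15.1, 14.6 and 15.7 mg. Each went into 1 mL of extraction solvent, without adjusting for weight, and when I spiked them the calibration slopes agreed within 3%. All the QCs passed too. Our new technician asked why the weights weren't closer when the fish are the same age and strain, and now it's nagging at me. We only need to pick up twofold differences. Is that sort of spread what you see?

That spread is entirely normal, and tight for wet weights. Your pools average 15.1 mg, or about 0.30 mg per larva, with a CV of 3%.

For your technician, there are two simple explanations:

- The whole range is 1.1 mg, equivalent to about a microliter of water, which wicking can easily leave behind.
- Clutches differ slightly in growth and remaining yolk, even at the same age and strain.

In 1 mL of solvent, that difference barely changes the matrix load, as your matching slopes and passing QCs confirm. It is negligible against a twofold effect, so carry on as you are, without adjusting the volume for weight.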